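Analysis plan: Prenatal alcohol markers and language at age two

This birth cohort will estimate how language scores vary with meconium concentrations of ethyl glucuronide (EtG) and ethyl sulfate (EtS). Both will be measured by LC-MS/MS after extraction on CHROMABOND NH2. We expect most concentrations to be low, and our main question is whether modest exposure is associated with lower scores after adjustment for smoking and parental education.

The association can be estimated well only if low concentrations reflect the markers themselves. We will therefore not elute with ammonia in methanol. Despite its high recovery from standards, it leaves large interferences in meconium, which could misrank infants in ways that covariate adjustment would not repair.

All specimens will receive deuterated standards and undergo the complete cleanup, including its hexane and dichloromethane steps. EtS will be eluted first with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which in laboratory experience leaves EtG and impurities retained. Impurities will be removed with 1% formic acid in methanol, followed by methanol and drying. EtG will then be eluted with 3% formic acid in methanol. Fractions will be combined only after separate evaporation.

We anticipate recovery of roughly 90% or above and quantification limits no higher than a few ng/g. Because matrix effects may still exceed 20%, calibration will be matrix-matched. Values below the quantification limit will form the reference category, and language scores will be regressed on each marker's concentration categories, adjusting for smoking and parental education.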